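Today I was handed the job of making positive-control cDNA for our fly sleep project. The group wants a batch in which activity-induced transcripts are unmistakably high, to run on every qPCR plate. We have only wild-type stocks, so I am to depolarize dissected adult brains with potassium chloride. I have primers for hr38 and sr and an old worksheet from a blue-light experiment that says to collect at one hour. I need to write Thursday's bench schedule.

I should not copy that hour. It belongs to light-driven firing, and KCl brings these transcripts up more slowly, for reasons nobody has pinned down. I will collect at 90 minutes.

The arithmetic shows me why. Cycles gained equal log2 of the fold change. An hour in KCl would give roughly 2.5-fold for hr38 and 1.5-fold for sr, or a little over one cycle and about half a cycle. That makes a feeble positive control, and I might wrongly blame the primers.

On Thursday I will bring the saline to 88 mM KCl and cut NaCl by the amount added, so osmolarity stays constant. One set of brains stays in that for the full 90 minutes and goes straight into lysis buffer. Another spends equally long in normal saline, and a third is lysed at dissection, which lets me see what incubation itself does.

Ninety minutes rests on limited evidence and may precede the peak. If I can dissect enough, I will bracket it with 60 and 120, checking hr38 against replicate scatter before making the big batch.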